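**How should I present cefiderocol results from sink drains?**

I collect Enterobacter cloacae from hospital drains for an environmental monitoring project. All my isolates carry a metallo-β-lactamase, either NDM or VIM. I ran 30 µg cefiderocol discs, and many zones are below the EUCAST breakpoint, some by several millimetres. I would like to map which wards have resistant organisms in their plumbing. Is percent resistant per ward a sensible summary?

**Best answer:** It is, once you have confirmed the resistance. In Enterobacterales with these enzymes, cefiderocol discs can make susceptible isolates look resistant, even below the area of technical uncertainty (ATU). Likely reasons include borderline susceptibility, disc brand and the iron available in the agar. Retesting only ATU zones could therefore leave false hotspots on your map.

Accept susceptible zones outside the ATU, and test everything else by microdilution in iron-depleted, cation-adjusted Mueller-Hinton broth. Inoculate at 5 × 10⁵ CFU/mL and incubate in air at 35 ± 1°C for 18 ± 2 hours. The minimum inhibitory concentration is the first well with a button under 1 mm or only faint haze. Values above 2 mg/L are resistant, subject to your current table. For each ward, divide confirmed resistant isolates by all isolates tested.

The evidence comes mainly from clinical NDM-producing Klebsiella and is thin for drain Enterobacter. Check your own collection by running some large-zone isolates in broth too, then comparing categories separately above, within and below the ATU.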